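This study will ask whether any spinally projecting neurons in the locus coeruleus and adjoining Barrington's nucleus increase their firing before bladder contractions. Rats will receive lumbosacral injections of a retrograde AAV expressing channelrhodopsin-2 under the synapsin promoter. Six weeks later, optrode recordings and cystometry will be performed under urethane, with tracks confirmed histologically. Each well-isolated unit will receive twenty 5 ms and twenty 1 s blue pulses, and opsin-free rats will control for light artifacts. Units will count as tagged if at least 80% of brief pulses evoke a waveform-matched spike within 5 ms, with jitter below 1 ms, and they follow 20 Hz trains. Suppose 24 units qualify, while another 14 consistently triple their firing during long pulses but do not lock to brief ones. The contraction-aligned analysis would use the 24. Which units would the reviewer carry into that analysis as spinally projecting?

The claim at stake is that at least some spinally projecting neurons fire before contractions. A few securely identified cells could establish it, while a few wrongly included cells could establish it falsely. Missing real projection neurons mainly costs sensitivity, so the two kinds of classification error carry unequal weight.

The 24 are well supported. Reliable spikes within 5 ms, with submillisecond jitter and following at 20 Hz, are difficult to produce through a synapse. Waveform matching guards against crediting a neighbor's spikes to the recorded unit, and opsin-free rats address photoelectric artifacts and heating. Although the synapsin promoter is broadly neuronal, the distant injection makes spinal projection the route to expression.

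Some of the other 14 may well express the opsin too. Weakly expressing cells can need more than 5 ms to reach threshold. In the locus coeruleus, light that excites a cell also recruits neighbors whose noradrenaline inhibits it through alpha-2 receptors, though results on this local inhibition differ between labs. That inhibition is too slow to stop the first spike, but could impair responses to repeated pulses. Yet a tripling of firing over one second is also what local synaptic excitation or electrical coupling could produce in a neuron with no spinal axon. Opsin-free controls cannot separate these explanations, because both require opsin somewhere in the circuit. Worse, a local neuron connected to the bladder pathway is especially likely to fire around contractions, so admitting it could create the very result being sought.

Would exclusion cost too much? The strict test may favor strongly expressing cells, or Barrington's neurons over coerulear ones. That would matter for estimating proportions or comparing the nuclei, and it means a negative result would apply only to the sampled cells. It would not undermine a positive finding, and 24 units give a reasonable chance of detecting any common response.

The analysis should proceed with the 24 as proposed, leaving the 14 unclassified. Confidence in the identity of the included units is high, and this question does not require a complete census.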